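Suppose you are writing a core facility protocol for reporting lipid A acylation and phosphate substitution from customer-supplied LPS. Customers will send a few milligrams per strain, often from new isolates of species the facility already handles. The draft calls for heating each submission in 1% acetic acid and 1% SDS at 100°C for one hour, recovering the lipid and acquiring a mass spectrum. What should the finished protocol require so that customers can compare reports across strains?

**1. What must happen before a whole submission is used?**

Confirm that its LPS cleaves. Conditions that free lipid A from several strains can fail on another of the same species, so the draft could consume a submission and leave it intact. This happens in Burkholderia pseudomallei and might occur in species that customers send. The cause may be a different core polysaccharide, or it may be aggregation in the preparation.

For every new strain, heat a small portion under the draft conditions beside a reference LPS known to cleave. Run equal treated and untreated loads on SDS-PAGE and silver stain. Cleavage removes the O-antigen ladder, or the intact band of rough LPS. A serological relative's success does not exempt a strain.

**2. What if the reference cleaves but the submission does not?**

Raise acetic acid and SDS to 2% each, heat at 100°C for about four hours, and remove an aliquot every hour for the gel. If intact LPS remains, repeat with both at 4% (w/v). Resistant material can need the full four hours at 4%. Use the mildest combination that clears the intact LPS for the main sample.

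**3. What does a report need after stronger treatment?**

Hydrolyze an independent preparation in 1 M (6%) acetic acid at 100°C for 1.5 to 4 hours and compare the spectra, which should agree closely. Both treatments could inflict the same damage, so also process the reference under standard and stronger conditions. Look for losses of phosphate (80 Da), aminoarabinose (131 Da) and acyl chains. A difference that treatment reproduces in the reference cannot simply be reported as biological.

Write the gel check into sample intake, keep the one-hour treatment for strains that pass, and require both comparisons before releasing a report on any that need more.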